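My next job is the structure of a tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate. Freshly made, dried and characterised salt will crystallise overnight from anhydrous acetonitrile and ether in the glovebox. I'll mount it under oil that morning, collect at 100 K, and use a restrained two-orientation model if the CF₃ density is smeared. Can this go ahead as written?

Floppy butyl chains are the familiar complaint with these salts, but collecting at 100 K already limits their motion.

I do notice that I'm trusting a formula established before a spell in solution. Given time and a reaction partner, a sample can become something else while it waits. For this family, weeks in aqueous ethanol can replace CF₃ with COOH, which split fluorines can then disguise. Crystals grown that way call for a planar-carboxyl check and a mass spectrum of the mother liquor.

That hydrolysis needs water, though, and mine will be fresh, dry material spending one night in anhydrous solvents. These are the very conditions that I would choose to preserve the parent, so smeared density can be read as ordinary rotation. The plan stands. If needed, I'll refine two orientations with occupancies summing to one and C–F distances restrained near 1.33 Å.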